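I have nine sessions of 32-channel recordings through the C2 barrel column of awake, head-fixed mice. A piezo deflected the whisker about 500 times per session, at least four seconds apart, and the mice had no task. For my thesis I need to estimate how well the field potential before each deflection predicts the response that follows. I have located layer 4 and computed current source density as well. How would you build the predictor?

Start with a single layer 4 contact and spend your effort on which frequencies describe cortical state. Expect no gain from the other contacts, and expect current source density predictors to do somewhat worse.

State is commonly summarized as the fraction of 1–50 Hz power lying at 1–5 Hz. This suits the anesthetized recordings it came from, but awake state changes extend well above that range. Fitting the band can raise explained variance by roughly half. Treat each session separately, as follows.

First, lock away 150 of your 500 trials as a 30% test set.

Second, cut out the initial 25 ms of every response, subtract its voltage at onset, and project it onto two principal components derived from the training trials. Those weights are your targets.

Third, calculate the prestimulus level by averaging the last 10 ms and subtracting the average between 1000 and 200 ms before deflection. Avoid zero-phase filtering across onset, because it lets the response contaminate the predictor.

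Fourth, use the two seconds preceding each deflection to compute power(a–b Hz)/power(1–50 Hz) over a grid. You could let a be 1, 2, 3 or 4 and step b from 5 to 45. Keep the upper end at 40 or more, because optima typically fall near 25–30 Hz and sometimes reach 40 Hz.

Fifth, feed level and each candidate ratio to a support vector machine that classifies the quintile of each weight, and predict that quintile's mean. Linear regression is a plausible alternative.

Sixth, keep the band that wins five-fold cross-validation within the training set. If a session cannot support tuning, begin with 1–27 Hz.

Finally, unlock the test trials and calculate 1 − SSE/SST, where SSE sums squared prediction errors and SST sums squared deviations from the mean response. Do likewise for 1–5 Hz. Check that the gain clears two resampling standard errors and that shuffled pairings have no predictive power. State each band with its score in your thesis.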